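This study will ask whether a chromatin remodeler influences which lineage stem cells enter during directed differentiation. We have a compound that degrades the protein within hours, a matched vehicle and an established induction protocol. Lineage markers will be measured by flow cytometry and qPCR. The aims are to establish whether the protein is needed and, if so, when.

The primary comparison will be vehicle against continuous degrader begun 24 hours before induction, with protein loss and retained pluripotency confirmed at induction. Even rapid degradation can miss an early decision if dosing begins alongside the cue, so negative results from that schedule will not count as evidence of dispensability.

Two secondary series will locate the sensitive window. One starts on days 0, 1, 2 or 3 and continues to harvest. The other starts on day −1 and ends on those days, with protein recovery verified. Because the lead time comes from one BRG1 system, we will also check it for our target.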